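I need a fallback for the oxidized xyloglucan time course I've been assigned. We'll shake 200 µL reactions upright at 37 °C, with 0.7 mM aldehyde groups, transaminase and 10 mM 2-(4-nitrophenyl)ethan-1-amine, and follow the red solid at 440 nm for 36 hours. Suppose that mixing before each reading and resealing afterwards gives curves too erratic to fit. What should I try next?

However well I mix, I'll still be doing photometry on particles. They scatter light, clump and sink, so the same quantity can give different readings. Adding enzyme would just make the opaque red suspension sooner. With errors that could run either way, I might abandon a perfectly good reaction.

I should change where the solid ends up, since on adhesive this one forms a transparent layer. I'll start a fresh plate under optically clear PCR film, take a baseline, and shake it inverted at 600 rpm, with 0.1–1.0 mM pyruvate standards treated alike. Every reading will be taken film side up through the original seal, because replacing it would throw away the signal so far. Only after the last reading will I peel and rinse the film, and read it and the liquid separately to see whether gelled polymer has held colour back.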